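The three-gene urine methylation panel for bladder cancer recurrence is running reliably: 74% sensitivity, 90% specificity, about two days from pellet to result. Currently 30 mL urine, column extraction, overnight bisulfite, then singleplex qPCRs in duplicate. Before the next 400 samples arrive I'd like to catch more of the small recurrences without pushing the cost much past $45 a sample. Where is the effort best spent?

I would put the effort into multiplexing. Three genes and a reference in duplicate divide your DNA among eight wells, and small recurrences may supply only a few methylated copies. A four-color reaction in duplicate gives each marker up to four times the template, and the saved master mix should help pay for the probes.

Start with about 300 nM primers and 200 nM probes, limiting the reference primers to around 100 nM. Elute in about 20 µL and load nearly all of it. Compare both formats on methylated DNA diluted to 5 to 50 copies in unmethylated background, then on 30 to 40 known samples, including small recurrences and negatives. More template also raises background, so reset and lock the cutoffs before the 400 arrive. If the assays interfere, run two targets plus the reference in one reaction and the third separately.

Next I would look at conversion, since overnight bisulfite can degrade much of the DNA. Try a fast kit on split extracts and keep whichever gives the earlier reference Cq. Increasing urine to 50 mL is also cheap, and helps most with cell-poor samples.

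Before buying anything, check your false negatives. Late reference Cqs support this plan. If they had plenty of DNA, test the resected tumors, because those unmethylated at all three genes call for a fourth marker.

If low-DNA samples still drop out, try a second assay elsewhere in your best gene's island, ideally on the opposite strand, and count either as positive. It samples different molecules, but also adds false positives. The gain in bladder pellets is uncertain, so check both effects on your known samples.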